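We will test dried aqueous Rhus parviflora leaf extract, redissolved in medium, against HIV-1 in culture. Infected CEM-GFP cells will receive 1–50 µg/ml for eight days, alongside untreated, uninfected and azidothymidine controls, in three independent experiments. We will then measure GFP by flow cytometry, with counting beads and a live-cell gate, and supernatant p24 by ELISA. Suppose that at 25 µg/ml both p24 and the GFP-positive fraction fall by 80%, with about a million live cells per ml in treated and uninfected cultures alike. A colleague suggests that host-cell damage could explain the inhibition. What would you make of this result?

Your colleague's concern is reasonable, since tannin-rich leaf extracts can harm cells, and fewer cells would make less p24. But explaining an 80% fall that way would require losing roughly four-fifths of the producing cells. Your bead counts show as many live cells as in uninfected cultures, and GFP is scored as a fraction of live cells, so cell loss doesn't fit.

Subtler damage could reduce virus production without killing cells, and an endpoint count could hide slightly slower growth. Still, stress severe enough to cause most of this effect would usually leave a visible deficit after eight days of proliferation, so I think it unlikely.

Polyphenols could also interfere with the p24 ELISA, but that would not explain the matching fall in GFP-positive cells, which is measured independently.

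I would read this as real inhibition of HIV-1 replication in these cultures, by about 80% at 25 µg/ml, without detectable cytotoxicity at that dose. It doesn't identify the active compound or the step inhibited, for which a time-of-addition experiment would be a useful start.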